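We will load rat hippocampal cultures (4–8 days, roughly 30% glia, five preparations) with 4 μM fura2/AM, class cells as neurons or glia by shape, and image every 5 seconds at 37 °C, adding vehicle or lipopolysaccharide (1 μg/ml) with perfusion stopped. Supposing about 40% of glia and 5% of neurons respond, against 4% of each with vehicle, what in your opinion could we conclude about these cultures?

Fura-2 reports cytosolic calcium as an excitation ratio, which largely cancels differences in loading and cell thickness, so flat glia and rounded neurons can reasonably be compared. Imaging every 5 seconds captures responses lasting tens of seconds. Stopping perfusion and adding liquid can themselves provoke transients, but the vehicle shares both and puts that background at 4%.

Classification by shape deserves a thought, because some cells in young cultures are ambiguous. However, occasional swaps between the classes would make their response rates more alike. They would not create a gap of 40% against 5%, and reversing the finding would require wholesale misidentification.

Provided the pattern recurs across the five preparations, the authors can conclude that 1 μg/ml lipopolysaccharide acutely raises calcium in a substantial subset of glia, about 36 percentage points above background, while neurons show little or no response beyond vehicle. With glia making up 30% of cells, that is roughly one cell in ten overall. The rapid calcium response in these cultures is predominantly glial.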